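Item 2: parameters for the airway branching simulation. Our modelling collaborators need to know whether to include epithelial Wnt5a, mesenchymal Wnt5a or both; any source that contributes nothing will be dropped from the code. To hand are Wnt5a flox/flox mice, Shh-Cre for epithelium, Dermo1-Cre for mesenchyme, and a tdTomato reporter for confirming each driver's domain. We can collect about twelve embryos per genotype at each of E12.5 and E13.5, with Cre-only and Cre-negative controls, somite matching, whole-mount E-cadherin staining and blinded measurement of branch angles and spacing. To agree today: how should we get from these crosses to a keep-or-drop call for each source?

The usual reading of a tissue-specific knockout is that no phenotype means no contribution. That logic holds when the deleted tissue is the only available supplier, as with a protein acting inside the cell that makes it. Does it hold for Wnt5a? This is a secreted ligand, and the two candidate sources lie directly against each other, so responding cells may be served by either.

Suppose each source alone supplies enough. Both single knockouts would branch normally, and the collaborators would drop both despite the ligand being essential. Alternatively, mesenchymal deletion might give a partial defect while epithelial deletion gives none, even though epithelial ligand sustains the remaining pattern. More embryos would not resolve either case.

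The other concerns are better covered. Cre-only controls account for the drivers disrupting their host genes, somite matching separates altered branching from general delay, and blinding protects the measurements. The reporter confirms where each driver acts, although it does not prove that Wnt5a itself has gone.

What would reveal a masked contribution? Each source must also be removed when the other is already absent. Males carrying both drivers and one floxed allele, crossed to flox/flox females, give each single knockout and the double at about one embryo in eight. That costs extra breeding, but needs no new line.

I would agree today to collect the double knockout alongside both singles at both stages, including double-driver animals among the Cre-only controls, and to fix the smallest change in angle or spacing that matters to the model. Keep a source if deleting it alters branching alone or worsens the loss of the other. If only the double is abnormal, keep both as redundant inputs.

Drop a source for these stages only if confidence intervals exclude a meaningful effect in both comparisons and in situ hybridisation for the floxed exon confirms its loss. If transcript persists or the intervals are too wide, leave that source in the code as unresolved.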